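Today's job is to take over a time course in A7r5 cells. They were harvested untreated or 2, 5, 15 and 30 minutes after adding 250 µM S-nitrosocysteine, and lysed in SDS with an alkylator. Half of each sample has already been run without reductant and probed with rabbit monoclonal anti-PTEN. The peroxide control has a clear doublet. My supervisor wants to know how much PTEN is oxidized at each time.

A quick calculation of the fast band's share of PTEN signal could report almost no oxidation just when oxidation peaks. S-nitrosocysteine can leave PTEN in a state that the antibody detects badly, so the reduced band fades with little appearing beneath it. If half the protein became invisible and the rest stayed reduced, the ratio would say zero. The peroxide doublet only tells me that the antibody sees the peroxide product.

I therefore need to follow the reduced band against an independent loading measure, and show that anything lost can be recovered.

First I will remove leftover alkylator from the remaining lysates. Every sample, untreated included, gets divided among vehicle, 20 mM ascorbate and 20 mM DTT for half an hour at 25°C, protected from light. Then I will add non-reducing sample buffer with 100 mM maleimide and run equal aliquots on a single gel.

I will normalize each reduced band to the total-protein stain, giving R for vehicle and T for DTT. Normalizing to combined PTEN bands would bring the original error straight back. My main curve will be percent loss of reduced PTEN, 100 × (1 − R_time/R_untreated).

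T ought to be flat over time. If it sags, I must consider detached cells, degradation, irreversible oxidation or unfinished reduction. Only if recovery is complete will I add 100 × (1 − R/T), which estimates reversible oxidation including the resting level.

A summed signal that dips and comes back with DTT would confirm that oxidized protein is going unseen. No recovery with ascorbate would argue for a disulfide, once I have verified that treatment on a known S-nitrosothiol. Recovery with ascorbate would suggest S-nitrosation.

I should keep the legend modest. A masked epitope is the likely explanation, but the cysteines are unmapped and these percentages are not calibrated occupancies.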